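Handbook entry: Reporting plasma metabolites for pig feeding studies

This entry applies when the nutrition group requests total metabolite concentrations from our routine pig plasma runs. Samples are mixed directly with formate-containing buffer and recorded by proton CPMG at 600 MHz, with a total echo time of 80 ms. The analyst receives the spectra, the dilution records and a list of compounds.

1. Calculate dilution-adjusted concentrations against an external reference, because TSP binds albumin. Treat them as provisional, since CPMG suppresses bound metabolite signal and can hide up to half the lysine.
2. Record well-shimmed protein-free standards, including formate. Match buffer, temperature and apodization, which all affect width.
3. Fit the full width at half maximum, in Hz, of formate and one resolved line per metabolite in every spectrum. Under fast exchange, extra width tracks lost signal.
4. Take each metabolite's sample-minus-standard width difference and subtract formate's corresponding difference to obtain B. Formate does not bind, so this removes shimming effects.
5. Multiply each provisional value by (0.567 × B + 0.9984), animal by animal, because binding varies. Add no T₂ correction, which would count the loss twice.
6. Inspect the fits, since a 0.1 Hz error moves the factor by about 0.06. Exclude vanished peaks, unresolved lines and slowly exchanging compounds, whose losses cannot be read this way.
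7. Check some methanol-extracted aliquots, because the coefficients come from one instrument. Label the results as linewidth-corrected estimates.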